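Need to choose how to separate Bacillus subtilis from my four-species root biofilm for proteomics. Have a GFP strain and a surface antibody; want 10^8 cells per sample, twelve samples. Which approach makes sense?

I'd use the surface antibody with magnetic beads. Sorting 10^8 cells at 10,000 events per second takes nearly three hours even if every event is your target, and about eleven if Bacillus is a quarter of the mix. Beads let you process all twelve in a day.

Release the biofilm by vortexing and mild sonication in cold PBS, filter at 40 µm and check that clumps have broken up. Start with about 3 × 10^8 target cells to allow for losses. Try 5 to 10 µg/ml antibody for 30 minutes at 4 °C, wash, then capture with secondary-coated beads for 20 minutes. Finish with three washes in protein-free PBS, since BSA will otherwise crowd your spectra, and randomise samples across batches.

Pilot one sample, using GFP to measure purity and recovery. Check the antibody against the other three species, and inspect the unbound fraction, because matrix-covered cells and spores may be missed. Include an antibody-and-beads blank in the mass spectrometry.

If microscopy shows other species stuck to captured Bacillus, try 0.25% trypsin-EDTA for 15 minutes at 37 °C between bead binding and the magnet to cut protein attachments. It may also trim your antigen and other surface proteins, so recheck recovery and include an identically treated pure culture.

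Sorting is better if the antibody cross-reacts and your facility can work with about 10^6 cells. If Bacillus is already abundant, consider analysing the whole biofilm using species-specific peptides, which avoids changes during separation.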